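An electrophysiologist might reasonably assume that an experiment begins when recording starts. But merely sealing a pipette onto a cultured neuron sends a calcium wave to some of its neighbours, leaving them unusually excitable for minutes. Early recordings overstate their natural firing. A cell cannot tell the setting up from the experiment, and responds to both.

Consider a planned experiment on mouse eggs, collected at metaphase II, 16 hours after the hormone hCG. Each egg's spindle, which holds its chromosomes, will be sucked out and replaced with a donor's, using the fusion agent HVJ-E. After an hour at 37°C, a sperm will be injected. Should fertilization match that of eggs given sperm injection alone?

Here too, instruments disturb an excitable cell before the intended signal, and may act as a signal themselves. Suction and fusion stand in for the pipette's seal, and the egg's response, probably through calcium entry, can be to resume the division that should await sperm. Expect that fertilization may fall short, and that the gap could be wrongly blamed on a mismatch between chromosomes and cytoplasm.

The remedies differ, however. Neurons settle within ten minutes, whereas separating chromosomes do not go back, so the recovery hour only gives them longer to move.

What can work is injecting the intact egg first. Move it immediately into a low dose of cytochalasin B, 2.5 µM, for 5–10 minutes, then swap spindles, fuse promptly and wash. Fertilization can stay close to that with injection alone. Experience varies between laboratories, so run both orders and injection-only controls together, counting eggs with two pronuclei and a second polar body.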